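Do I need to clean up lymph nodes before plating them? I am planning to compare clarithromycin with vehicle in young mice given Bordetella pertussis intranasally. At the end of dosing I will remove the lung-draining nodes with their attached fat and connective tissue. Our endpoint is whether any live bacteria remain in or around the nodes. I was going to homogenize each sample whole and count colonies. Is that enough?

Yes, plate them whole. Extra work is needed when someone wants colonies to show that pertussis has entered lymphoid tissue. Five days into infection with some strains, mouse nodes are culture positive even though sections show bacteria only on the capsule or nearby. A claim about entry therefore needs compartment counts from matched sections.

Your endpoint is live bacteria "in or around the nodes." A survivor on the capsule or in the fat counts just as much as one in a follicle. Culture measures exactly that, and trimming could throw away bacteria you mean to detect.

1. Collect both groups at the same interval after the last dose. Take the same nodes and a similar margin of tissue from each mouse so that the samples are comparable.
2. Remove the nodes before cutting into the lungs, and use sterile instruments for each animal, so that you do not carry bacteria into the sample.
3. Homogenize each untrimmed sample in a known volume of sterile buffer.
4. Spread undiluted homogenate and serial dilutions on Bordet-Gengou blood agar. Plate as much of the sample as you can, since your question concerns the last few survivors. As in any antibiotic experiment, check that carried-over drug is not suppressing growth, for example by comparing recovery of a known inoculum from treated and untreated tissue homogenates.
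5. Incubate at 35 to 37°C in a humid incubator for up to a week, and confirm that the colonies are B. pertussis.
6. Calculate colony-forming units per sample as colonies × dilution factor × total homogenate volume ÷ volume plated. Record blank plates as below your detection limit, and state that limit.

For each group, report the number of culture-positive mice and the viable burden in the nodes plus attached tissue. Leave the fat on and run the experiment as you planned it.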